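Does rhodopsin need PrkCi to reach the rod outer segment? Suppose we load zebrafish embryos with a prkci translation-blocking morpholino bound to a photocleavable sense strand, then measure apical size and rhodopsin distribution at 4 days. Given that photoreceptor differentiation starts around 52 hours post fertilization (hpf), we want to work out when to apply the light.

Most people would illuminate just before differentiation. Yet light only frees the morpholino, while the readout depends on what happens to the protein. Normal rods can therefore mean either dispensable PrkCi or remaining PrkCi, and staining is needed to tell which. Timing must then come from experience. Uncaging from roughly 42 hpf does little, an unexplained and still informal observation. Uncaging at 30 hpf more than halves the apical fraction, leaving about a quarter of the rods. Hence, irradiate near 30 hpf for at least 20 minutes, and verify depletion before accepting normal trafficking.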